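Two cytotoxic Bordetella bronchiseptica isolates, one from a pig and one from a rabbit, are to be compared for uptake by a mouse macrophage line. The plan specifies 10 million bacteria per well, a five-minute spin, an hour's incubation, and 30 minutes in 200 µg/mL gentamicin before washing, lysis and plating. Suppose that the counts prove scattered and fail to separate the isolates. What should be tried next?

Before adding replicates, notice that a colony carries no record of where its founder was. When adjoining compartments are pooled, the contents of one are readily attributed to the other. Extracts of whole ants, for example, can make gut bacteria appear to be residents of the body surface.

Here the unwanted compartment is the outside of the macrophage. Bacteria surviving there raise apparent uptake, vary with washing, and can bury a real difference. Replication cannot remove this bias, and the true signal may be only 0.01% of input.

Examine the dose first. Clearing extracellular B. bronchiseptica within 30 minutes can take about 1 mg/mL, ten times the usual enteric 100 µg/mL, although isolates may differ. Expose each full inoculum to 0.25, 0.5, 1 and 2 mg/mL in cell-free medium, wash, and plate everything. Repeat the comparison at the lowest dose that reliably leaves no colonies of either isolate. Omit the spin this time, since it accelerates damage that lets gentamicin reach internalised bacteria.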